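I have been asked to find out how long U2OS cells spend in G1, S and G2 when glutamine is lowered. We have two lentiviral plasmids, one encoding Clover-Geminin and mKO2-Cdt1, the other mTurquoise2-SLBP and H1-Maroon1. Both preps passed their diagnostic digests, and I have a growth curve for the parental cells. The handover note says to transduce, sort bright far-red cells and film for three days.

My readout is time, so the reporters must leave the cycle alone. That makes the far-red sort a poor choice. Stable lentiviral H1-Maroon1 can impair U2OS proliferation, and I could end up with slow cells before touching the glutamine. The histone reports mitotic condensation, while the other three colors already separate the phases I need.

I will remove it before packaging. After checking the map, I will cut the SLBP plasmid with EcoRI, gel-purify the backbone, religate and sequence the junction. Everything left oscillates, so each vector needs its own resistance cassette for double selection.

Brightness could also mislead me at the sorter. Geminin-low cells with the most Cdt1 and SLBP are often quiescent or senescent, and I might blame their arrest on the medium. My G1 gate will take modest Cdt1 and moderate SLBP, and I will collect the rest of the cycling trajectory with it.

The evidence against the histone is thin, and the size of the defect is unknown. I will check my finished line against parental growth in complete medium first.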